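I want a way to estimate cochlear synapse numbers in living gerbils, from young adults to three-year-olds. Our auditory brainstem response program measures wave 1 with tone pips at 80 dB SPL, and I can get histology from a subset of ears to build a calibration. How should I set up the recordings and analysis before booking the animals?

I shouldn't inherit the level just because it is in the program. In CBA/CaJ mice pooled across ages and past noise exposure, wave 1 at 16 and 32 kHz predicts broad synapse loss better at 60 dB SPL than at 80. Gerbils may differ, so losing accuracy at 80 dB is a risk I need to check.

In every ear destined for histology, I'll record at 60, 70 and 80 dB, with 5 ms pips and 512 artifact-free trials per average. Then I'll fit counts against amplitude for each level and compare cross-validated errors, holding out whole animals.

Next I'll rerun the models with age and response threshold included. Two wins for 60 dB would show synapse information beyond those variables. A win only in the first round would leave specificity undecided, since removing age also removes some real synapse variation.

My aim is prediction, so I'll adopt 60 dB if it gives the best estimates in my gerbils and keep 80 dB if it never comes out ahead.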